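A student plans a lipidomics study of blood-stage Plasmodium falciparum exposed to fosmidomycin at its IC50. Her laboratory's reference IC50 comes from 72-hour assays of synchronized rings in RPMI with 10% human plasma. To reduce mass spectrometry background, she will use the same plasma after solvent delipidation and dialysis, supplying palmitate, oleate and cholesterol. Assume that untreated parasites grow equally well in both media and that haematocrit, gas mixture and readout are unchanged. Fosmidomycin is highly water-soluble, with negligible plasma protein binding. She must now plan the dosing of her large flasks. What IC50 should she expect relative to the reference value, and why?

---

Fosmidomycin added to either medium should remain almost entirely free in solution, so removing lipids will not release a bound reservoir of drug. It then enters the infected red cell largely through parasite-induced permeability pathways, which have no obvious reason to change in equally healthy cultures. Matching haematocrit and readout removes two other sources of variation. Exposure alone would therefore suggest an unchanged IC50.

The drug then blocks apicoplast synthesis of isoprenoid precursors, starving the parasite of material for protein prenylation, ubiquinone and dolichols. How much inhibition is tolerable depends on whether any of that material can arrive by another route. Parasites can use external prenyl alcohols, and geranylgeraniol can partly relieve fosmidomycin inhibition. Plasma carries lipophilic isoprenoids, which solvent extraction would remove along with the unwanted background. Palmitate, oleate and cholesterol restore bulk membrane ingredients, but none can be converted by the parasite into those missing prenyl chains.

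Equal untreated growth does not settle the matter. With its own pathway working, the parasite has little need for salvage, so the loss would become apparent only under drug pressure. The main uncertainty is whether 10% plasma supplies enough usable isoprenoid to give appreciable protection, and that may vary between donors.

She should therefore expect an IC50 below the reference value, because delipidation probably removes a partial bypass of the blocked pathway. Confidence in that direction is moderate, and the size of the shift, which could be small, cannot be predicted. Using the reference concentration risks a lipid profile from more severely inhibited parasites than intended. Before dosing the large flasks, she should run a 72-hour dose response in both media side by side, using the same plasma batch, and use the value measured in the delipidated medium.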